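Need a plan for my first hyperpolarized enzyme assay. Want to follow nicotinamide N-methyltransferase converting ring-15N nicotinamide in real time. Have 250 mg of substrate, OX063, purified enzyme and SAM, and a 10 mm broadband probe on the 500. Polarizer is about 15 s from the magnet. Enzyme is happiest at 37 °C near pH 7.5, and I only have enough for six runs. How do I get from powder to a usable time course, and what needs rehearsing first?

Settle two things before spending enzyme: whether the polarization survives transfer, and whether you can make enough product. Ring-15N nicotinamide can lose nearly all its polarization at low field in neutral water or D2O, probably through proton exchange, so transfer it at pH 12 to 13 and neutralize in the magnet. Success varies between labs, so check this on your route. NNMT is also slow. At an illustrative 0.05 turnovers per second, 20 µM enzyme makes only 30 µM product in 30 seconds.

1. Measure your enzyme's rate by proton NMR or HPLC in a small volume of the final mixture, using unlabelled substrate. Include your intended concentration, since excess substrate may inhibit.
2. Make about 3 M labelled nicotinamide in 1:1 water and glycerol with 25 mM OX063, and check that a drop freezes clear. A 40 µL sample uses 15 mg, giving you about sixteen shots.
3. Find the 15N microwave optimum and polarize for two to three hours initially, following the build-up if you can.
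4. Dissolve in 4 mL of ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Milder base or D2O can shorten the lifetime. Keep base out of the stock and collect promptly, because hot base hydrolyses the amide.
5. Inside the magnet, mix 0.5 mL with pretitrated acid in the injection line, since this much base would overwhelm your buffer. Deliver it straight into 2 mL of 100 mM phosphate containing enzyme and 1 mM fresh SAM, already at 37 °C. This gives about 6 mM substrate.
6. Start acquiring before injection, with calibrated 10 to 15 degree pulses every two seconds. Cover both substrate, near 300 ppm on the ammonia scale, and product, roughly 100 ppm upfield.

Rehearse injection with unlabelled material until you reliably get pH 7.5, 37 °C and no foam. Then spend three or four enzyme-free shots measuring signal, T1 and your detection limit, with and without neutralization, which can cost most of the signal if done in the stray field.

Proceed if the predicted product clears that limit severalfold. Use one pilot, three replicates, one control without SAM and one spare, quenching each afterwards to quantify product independently. If it is marginal, pool the enzyme into fewer runs and excite the product selectively with larger pulses, or take the time course by proton NMR.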